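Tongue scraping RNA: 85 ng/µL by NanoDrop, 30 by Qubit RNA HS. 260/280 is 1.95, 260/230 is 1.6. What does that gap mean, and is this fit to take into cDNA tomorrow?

The gap most likely means that NanoDrop is counting DNA along with your RNA, so take 30 ng/µL as the working concentration. It's probably fine for cDNA tomorrow, provided you deal with the DNA first.

NanoDrop measures everything that absorbs at 260 nm, whereas the Qubit dye is selective for RNA. Tongue scrapings contain plenty of bacterial and human DNA, and a 260/280 of 1.95 doesn't exclude it. Free nucleotides and very short RNA fragments can also widen the gap, as can residual phenol if you used TRIzol. A 260/230 of 1.6 usually reflects a little guanidine or carbohydrate and rarely troubles reverse transcription, so I wouldn't lose material cleaning it up for that alone.

The quickest check is 1 to 2 µL in the Qubit dsDNA HS assay. A reading in the tens of ng/µL explains most of the difference. In that case, or if you can't check, treat an aliquot with DNase, typically for 20 to 30 minutes at 37°C, and inactivate or remove it as the kit directs. Avoid heating it without EDTA, because magnesium fragments hot RNA. If there's little DNA, look at the NanoDrop spectrum, where a peak shifted towards 270 nm suggests phenol and calls for a column cleanup. Otherwise, check for degradation on a TapeStation or Bioanalyzer if you have one.

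Tomorrow, remeasure by Qubit after any treatment and put about 150 to 200 ng into a 20 µL reaction, using the same amount across samples. Random primers are the safer choice for partly degraded material. Include a no-RT control, and if this is for qPCR, keep amplicons under about 150 bp.

Much of that 30 ng/µL may be bacterial, so expect later human Cts than you'd get from cultured cells. Try one reference gene before committing the rest. If the no-RT is at least five cycles later, ideally blank, and a tenfold cDNA dilution adds about 3.3 cycles, carry on.

If DNA survives the DNase, avoid repeated rounds, which cost RNA. It may come from unbroken bacteria, so in future preps try vortexing for 5 minutes in RLT Plus with 0.5 and 1.0 mm ceramic beads, then spinning and loading the supernatant onto a gDNA eliminator column. That's a sputum method, so check it on a split scraping by no-RT 16S PCR.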